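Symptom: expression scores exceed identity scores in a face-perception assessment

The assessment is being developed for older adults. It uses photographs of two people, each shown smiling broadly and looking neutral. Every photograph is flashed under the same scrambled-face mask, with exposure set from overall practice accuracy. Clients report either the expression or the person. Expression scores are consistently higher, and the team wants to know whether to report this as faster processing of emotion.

Possible cause: Bright teeth may survive the mask while neutral faces disappear. Answering "neutral" whenever nothing is visible then raises expression scores but cannot help with identity. Calibrating overall accuracy misses this.

Action: Test face-present against mask-only trials in equal numbers. At intermediate exposures, obtain d′ = z(hit rate) − z(false-alarm rate) for each client and photograph. Adjust individual contrasts or substitute photographs until detection is similar, then repeat both tasks with those images. Evidence for this fix is limited, so confirm the match with a detection block before interpreting any remaining advantage.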